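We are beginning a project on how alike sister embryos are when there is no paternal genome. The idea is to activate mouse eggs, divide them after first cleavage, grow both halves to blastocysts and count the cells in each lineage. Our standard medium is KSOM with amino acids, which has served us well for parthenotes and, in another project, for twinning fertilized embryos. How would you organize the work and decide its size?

An estimate taken from your earlier projects could leave you with almost no complete pairs. Each manipulation is tolerated alone in that medium, yet together they can cause widespread failure, even when nearly every blastomere survives separation.

Begin instead with a commercial single-step human IVF medium, and test it before committing to numbers.

1. Share each activation batch between SAGE 1-Step and at least one alternative, such as Global, until each has about 25 split parthenotes. Include intact parthenotes and, ideally, split fertilized embryos.
2. Separate within five hours of cleavage. Grow the cells singly in 75 µL in round-bottomed wells, without oil or feeding, for 72 hours at 37°C in 6% CO₂ in air.
3. Tally pairs with two, one or no blastocysts. If only split parthenotes fail, change the medium before questioning your technique.
4. For N pairs, collect N/(a × s × q × r) oocytes. These fractions are diploid 2-cell yield, pair survival, two-blastocyst yield and recovery through imaging. Use a lower confidence bound for q.

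The failure is unexplained and known from one laboratory's homemade medium, so add a KSOM arm if you want to check yours.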